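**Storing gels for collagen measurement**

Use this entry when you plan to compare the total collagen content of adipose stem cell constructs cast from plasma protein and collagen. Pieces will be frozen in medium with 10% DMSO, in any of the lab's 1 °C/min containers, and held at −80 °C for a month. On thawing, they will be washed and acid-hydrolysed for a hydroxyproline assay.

1. Take whichever container is free. The choice matters for gels returning to culture, where those from faster containers can secrete less and lose more cells later. These pieces are hydrolysed on thawing, so recovery plays no part.
2. Thaw and wash every piece alike, so that medium carryover is low and consistent.
3. Hydrolyse each piece whole, because collagen may be unevenly distributed.
4. Assay alongside blanks and hydroxyproline standards to convert absorbance into amount.
5. Correct for dilution, apply the lab's usual conversion factor, and report collagen per construct.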